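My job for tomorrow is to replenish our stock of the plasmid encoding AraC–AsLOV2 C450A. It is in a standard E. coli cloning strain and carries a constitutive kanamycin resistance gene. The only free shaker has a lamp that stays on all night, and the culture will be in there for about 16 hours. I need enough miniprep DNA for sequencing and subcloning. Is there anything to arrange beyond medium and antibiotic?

The lamp would matter if I were measuring the hybrid's activity, since a night of modest, continuous blue light shuts it off even with C450A. For that job I would test the lighting on it and on insert-free AraC, with duplicates in foil. Here I only want DNA. Kanamycin resistance doesn't depend on the hybrid being active, and the plasmid's sequence is the same whether the protein is on or off. I will use the lit shaker, leave the tube unwrapped and do the usual miniprep.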